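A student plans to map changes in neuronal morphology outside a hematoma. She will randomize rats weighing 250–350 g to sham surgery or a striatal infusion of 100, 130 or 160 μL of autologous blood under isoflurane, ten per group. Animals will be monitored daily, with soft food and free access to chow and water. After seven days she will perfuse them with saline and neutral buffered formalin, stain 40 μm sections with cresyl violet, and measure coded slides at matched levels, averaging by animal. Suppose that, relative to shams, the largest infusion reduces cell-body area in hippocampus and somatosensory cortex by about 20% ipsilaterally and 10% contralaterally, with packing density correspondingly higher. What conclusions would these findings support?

I first want to know how large these changes are. If cell bodies shrink evenly, area losses of 20% and 10% mean volume losses of roughly 28% and 15%. Higher packing density suggests that the surrounding tissue has compacted too. That is physically sensible, since 160 μL is nearly a tenth of a rat's brain volume, delivered into a rigid skull, although some will have cleared by day seven.

I wonder whether impaired rats might drink less and have shrunken neurons simply from dehydration. Explaining even the contralateral change osmotically would take a sustained rise in plasma osmolality of roughly 15–20%, which means a severely ill animal. Over several days, brain cells also accumulate osmolytes and recover much of their volume. With soft food, accessible water and daily monitoring, I would expect a small contribution at most. Systemic dehydration also could not explain why the injected side shrinks twice as much.

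Could processing be responsible? Formalin fixation and staining shrink tissue, but shams receive the same treatment, and perfusion before removal limits handling artifacts. I would need a large, group-specific difference extending into the opposite hemisphere, and nothing here suggests one. Selective death of large neurons could also lower mean area, but that fits poorly with increased density.

I would therefore conclude that a large striatal hemorrhage leaves neurons smaller and more closely packed at seven days, well beyond the hematoma and in both hemispheres, with the stronger effect ipsilaterally. The opposite hemisphere is consequently not an unaffected control, so shams are the right reference. The pattern is consistent with brain tissue giving up volume to accommodate the mass, and a graded response across the smaller infusions would strengthen that interpretation. These measurements alone do not establish whether pressure causes the change, whether it reverses, or whether it helps or harms function.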